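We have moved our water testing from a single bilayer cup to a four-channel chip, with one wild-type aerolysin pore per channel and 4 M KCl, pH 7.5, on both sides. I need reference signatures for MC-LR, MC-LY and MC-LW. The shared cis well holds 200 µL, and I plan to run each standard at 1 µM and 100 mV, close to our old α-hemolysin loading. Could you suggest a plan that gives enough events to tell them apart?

Cut the loading first, to 50 nM for MC-LR and no more than 25 nM for MC-LY or MC-LW. For a final 200 µL, that means 10 µL or 5 µL, respectively, of a 1 µM stock in recording buffer.

Aerolysin catches microcystins readily and can keep each for hundreds of milliseconds, on a chip as in a cup. At 1 µM you risk two-level blockades that never clear, and your shared well exposes all four pores together.

Run all three standards at 160 mV, because MC-LY and MC-LW leave too slowly at 100 mV. Look at the raw current of any quiet channel. If it steps or stays blocked, dilute and verify the voltage. If it shows single dips that recover, keep recording.

Gather more than 500 events per congener across at least three pores. Fit Gaussians to percentage blockade, 100 × (open current − blocked current)/open current, and compare the peaks. These loadings rest on limited evidence, so check them with a short dilution series on your chip.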